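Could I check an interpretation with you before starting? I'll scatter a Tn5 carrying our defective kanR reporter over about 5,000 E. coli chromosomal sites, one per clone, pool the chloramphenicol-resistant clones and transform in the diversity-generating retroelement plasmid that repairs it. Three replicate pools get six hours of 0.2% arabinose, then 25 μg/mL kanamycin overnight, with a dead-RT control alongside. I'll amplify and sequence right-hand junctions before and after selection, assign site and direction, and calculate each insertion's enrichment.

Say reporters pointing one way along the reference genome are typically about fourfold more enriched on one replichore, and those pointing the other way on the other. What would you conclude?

I first ask what reverses between replichores, and that is the direction of fork travel. Opposite preferences in reference coordinates therefore amount to one consistent preference relative to replication.

Could reading only the right-hand junction create this? Each insertion has the same junction before and after selection, so its amplification bias largely cancels. The transposon's layout is also identical everywhere, so a readout artefact has no reason to reverse at the origin and terminus. Mistaking the reporter's direction within Tn5 would swap the labels but preserve the pattern.

Could head-on transcription instead weaken expression of repaired kanR? Overnight growth can amplify fitness differences, but it would take about two lost doublings across many sites. That seems unlikely with a functional resistance gene at this modest dose.

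With the dead-RT background low, I'd conclude that editing depends on the target's orientation relative to the replication fork, with roughly a fourfold advantage in recovered repairs. I'd check that the switches fall near oriC and the terminus, then use the construct map to work out which template strand the cDNA pairs with. Annealing to the exposed lagging-strand template is a plausible explanation, although this pattern alone doesn't establish that mechanism.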